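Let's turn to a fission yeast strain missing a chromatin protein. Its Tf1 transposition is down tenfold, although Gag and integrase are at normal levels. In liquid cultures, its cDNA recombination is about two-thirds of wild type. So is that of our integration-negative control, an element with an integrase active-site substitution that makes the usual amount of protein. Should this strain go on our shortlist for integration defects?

Ask yourselves what the control contains. Trouble comes when it lacks integrase protein, as a frameshift does, because the protein boosts recombination even without catalysis. A host mutant matching that kind of control would be about a third short.

Our control, though, makes a normal amount of inactive integrase. Both strains get the protein's help, so we can compare them just as they stand. They match, which is what we expect if only integration fails. Put the strain on the shortlist, remembering that we have yet to prove a direct role.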